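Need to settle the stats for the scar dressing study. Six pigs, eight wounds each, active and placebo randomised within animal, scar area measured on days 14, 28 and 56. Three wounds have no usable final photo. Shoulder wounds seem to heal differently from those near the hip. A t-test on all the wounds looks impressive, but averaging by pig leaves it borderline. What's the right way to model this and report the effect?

Use a linear mixed model, because the all-wounds t-test treats wounds sharing a pig as independent. Model log scar area with treatment, categorical day, their interaction and wound position as fixed effects. Include random effects for pig, pig-by-treatment and wound, with Kenward-Roger degrees of freedom.

Keep the three incomplete wounds' earlier measurements. That's valid if the photos are missing for reasons unrelated to healing.

Unless your protocol specifies otherwise, make day 56 primary. Report the active-to-placebo ratio as a percentage reduction with its 95% confidence interval, and plot each pig's difference.

Give the paired analysis of the six pigs' means as a sensitivity check, or as the fallback if the model won't fit. The result may remain borderline, since six animals limit precision.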